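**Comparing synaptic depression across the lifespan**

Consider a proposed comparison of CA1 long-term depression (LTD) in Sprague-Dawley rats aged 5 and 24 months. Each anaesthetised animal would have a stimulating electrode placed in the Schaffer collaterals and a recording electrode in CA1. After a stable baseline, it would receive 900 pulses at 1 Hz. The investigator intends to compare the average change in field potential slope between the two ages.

In CA1 slices, such a comparison depends on time since dissection. LTD takes hours to develop, and an aged deficit at 3–5 hours largely closes by 5–7, so those windows need separate, time-matched analyses.

Here the recordings come from living animals. No slices are cut, so there is no time since slicing to match, and the ordinary design applies. Use the same anaesthetic and baseline procedures for both ages, express each animal's final slope as a percentage of its baseline, and compare the groups with one value per rat.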